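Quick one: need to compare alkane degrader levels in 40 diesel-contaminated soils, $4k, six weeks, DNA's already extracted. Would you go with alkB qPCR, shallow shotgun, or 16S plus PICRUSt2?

I'd go with alkB qPCR. It measures the gene directly, gives copies per gram, and should cost roughly $1,000 to $2,000 and take two or three weeks if you have an instrument.

Use published degenerate primers with broad coverage, ideally two sets, since no single pair captures both Pseudomonas and Rhodococcus types evenly. Run triplicates with 1 to 10 ng of DNA, no-template controls and a standard curve from about 100 to 10 million copies. Aim for 90 to 110% efficiency, though degenerate primers often run a little lower, and check products by melt curve and gel. Run bacterial 16S qPCR alongside so you can report alkB both per gram of dry soil and relative to 16S.

Before committing, compare a few extracts neat and at 1:10, because these soils often inhibit PCR. A shift well under 3.3 cycles indicates inhibition, so dilute and add BSA at about 0.4 µg/µL.

Shallow shotgun is better if you want a broad community survey too, but it would use most of your budget and may give few alkB reads per sample. I'd skip PICRUSt2, since alkB varies among close relatives and moves horizontally. Spend any spare money on a CYP153 assay to catch degraders that alkB misses, or assA if the soils are anoxic.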